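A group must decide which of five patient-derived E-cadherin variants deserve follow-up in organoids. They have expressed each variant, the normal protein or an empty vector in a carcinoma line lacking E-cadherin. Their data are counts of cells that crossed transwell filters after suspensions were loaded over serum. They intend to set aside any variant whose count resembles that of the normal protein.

Consider how a count arises. In a simple model, N cells are loaded and a fraction f are held in junctions. Held cells cross with probability q, and free cells with a higher probability p. The count for normal protein is therefore

C = N[fq + (1 − f)p].

A completely defective variant gives V = Np, so

V/C = 1/[1 − f(1 − q/p)].

As f approaches zero, this ratio approaches one, however strong the restraint. Fresh dissociation and sparse seeding both lower f, so the existing counts could lead the group to discard defective variants.

It follows that f must be raised before migration begins. Plate about 120,000 washed cells/cm² on the filters and hold for 12 hours without serum, insulin or IGF1 in either compartment. Transfer over 10% serum, fix after 6–24 hours according to speed, and calculate V/C within each run.

This reasoning is extrapolated from NECTIN1 in melanoma. Shortlist variants only after normal E-cadherin appears at cell borders at transfer and the empty vector gives a ratio clearly above one.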